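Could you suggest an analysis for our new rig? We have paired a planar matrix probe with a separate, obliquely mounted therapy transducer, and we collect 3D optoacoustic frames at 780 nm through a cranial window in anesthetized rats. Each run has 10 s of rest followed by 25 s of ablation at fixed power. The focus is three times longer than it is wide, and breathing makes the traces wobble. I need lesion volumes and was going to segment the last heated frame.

That frame could leave out the most damaged tissue. Coagulated brain scatters more, which probably deprives the core of light, so its signal can peak early and end below that of the surrounding tissue. I would search for a fall during heating instead.

1. Express voxels as (S − B)/B, where B is the resting median. Exclude any that decline immediately, as these are probably limited-view artifacts.
2. Align z with the therapy beam, and average in 0.25–0.5 mm shells of r = √(x² + y² + (z/3)²) around the focus.
3. Read the probable onset where the central trace turns down.
4. Because breathing spoils heating-curve fits, flag shells that rise above noise and then have a minimum slope below −5% per second. Stop at switch-off, since cooling lowers the signal too.
5. Bracket the volume with V = 4πr³, which includes your threefold elongation, at the outermost flagged shell's inner and outer radii.

The slope threshold has very little evidence behind it, and other groups' experience with the downturn varies. Tune it against stained sections, and make sure unsonicated tissue stays level.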